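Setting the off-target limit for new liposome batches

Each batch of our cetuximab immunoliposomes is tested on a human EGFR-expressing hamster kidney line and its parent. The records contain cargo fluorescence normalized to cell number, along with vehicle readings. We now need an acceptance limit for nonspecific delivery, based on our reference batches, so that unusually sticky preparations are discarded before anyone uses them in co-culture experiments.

A limit taken straight from parental readings could fail a batch for targeting well, or be loose enough to pass a sticky one. Those readings may include delivery through hamster EGFR, even though cetuximab does not bind mouse EGFR.

1. Run reference batches on both lines with vehicle, liposomes, and liposomes plus free cetuximab. Competition separates receptor binding from stickiness.
2. Apply the competitor one hour early and maintain it. Titrate around 80 µg/mL to a plateau, since incomplete blocking inflates the limit.
3. Subtract each line's vehicle reading to obtain U (unblocked) and B (blocked). Base the limit on the spread of engineered-cell B across reference batches, because it measures background in the target cells themselves.
4. Record parental U − B separately. A blockable signal of just a hundredth of the engineered signal can exceed true background severalfold.
5. Verify that isotype antibody has no effect and irrelevant-antibody liposomes approach B, to show that blocking is specific and complete.
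6. Stain the parent for EGFR, and label the ortholog's role provisional until knockdown confirms it. Support comes from one lineage and may not extend to liposomes.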